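On the lysine-free cytochrome CjX183-D, 2-pyridinecarboxaldehydes (2-PCAs), reagents meant to attach one label to a protein's N-terminus, add extra labels that survive dialysis. Roughly a quarter to two-thirds of the protein stays doubly labeled, so trusting the reagent's specificity would mean mistaking a mixture for a single product.

The extra reaction does not need lysine, and its site is unknown. It may involve an unusually reactive residue elsewhere, or a second addition at the N-terminus. Counting labels does not locate them, even when only one remains.

With some 2-PCAs, double labeling on this cytochrome lasts a week at 37 °C, while with another it nearly vanishes. On RNase A and myoglobin, dialysis clears the extras, so a 2-PCA followed by dialysis is right for singly labeling those proteins for prompt use. Whether extras persist on other proteins, including related cytochromes, isn't established.

Yield and stability also depend on the protein–reagent pair. Before dialysis, 2-PCAs label about 90% of RNase A but about half of myoglobin. Myoglobin can keep most of one 2-PCA label for a week yet lose most of another in two days. RNase A loses little 2-PCA label in two days at 4 °C but over half at 37 °C.

Check one aliquot of each new protein:

1. React 50 µM protein with 100 equivalents of your 2-PCA at pH 7.5 and 37 °C for 23 hours.
2. Dialyze for 24 hours at 4 °C before judging selectivity, accepting some label loss. Count labels by intact mass spectrometry before and after. Include adducts 18 Da heavier than the expected dehydrated product.
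3. Hold the conjugate under dialysis for your intended time and temperature of use, then measure again.

If yield or retention is poor, screen other reagents. A workable recipe uses the same conditions with different 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. All can overlabel. The last two modify lysine, but label CjX183-D only once. If ethynylbenzaldehyde overlabels, use 10 equivalents, which can give single labeling at lower conversion.

If extras survive the cold dialysis, change reagent and repeat the check, or locate them if position matters. Try digestion and tandem mass spectrometry first, although this can fail on CjX183-D, whose covalently bound haem hinders mapping. Alternatively, react and dialyze a control fully blocked at the N-terminus and nowhere else. Labeling then shows another site, while no labeling points to the N-terminus.

If no extras survive the cold dialysis and enough single label remains at the time of use, proceed with your 2-PCA, mapping the label if its position is critical.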